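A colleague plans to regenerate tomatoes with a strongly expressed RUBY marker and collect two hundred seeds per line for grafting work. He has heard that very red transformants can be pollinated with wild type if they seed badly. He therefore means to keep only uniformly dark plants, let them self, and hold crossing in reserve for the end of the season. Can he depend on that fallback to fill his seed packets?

Most people would let the plants self and intervene only if they looked unwell. That can reveal a shortage too late. In lettuce, uniformly deep red primary transformants can grow well and produce yellow pollen while yielding only about 0–50 selfed seeds each, and lines can be lost altogether. Depending on cultivar, they can also die before maturity.

Wild-type pollen does get seed from red lettuce plants that self poorly. The direction matters, because they fail as pollen donors. Getting some seed, however, falls well short of showing that crossing beats selfing or gives a full crop, and the female side might be weakened as well. Applying any of this to tomato is an extrapolation. His plants could self normally, or respond poorly to both treatments.

I would revise the plan as follows.

1. Keep patchy and pale lines, and record survival in each color class. Patchy lettuce can produce uniformly red offspring, which makes such plants worth their space.
2. Grow wild-type tomatoes to flower with the first transgenic trusses.
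3. On a few dark plants and green plants raised beside them, tag about ten flowers each for selfing and ten for crossing. Emasculate the latter before they shed pollen, then apply wild-type pollen to the receptive stigmas.
4. When the fruit ripens, count filled seeds per tagged flower, scoring dropped flowers as zero.
5. Divide two hundred by each average to estimate the flowers required. Allow for only about half the crossed seed carrying a single-locus insert, compared with three quarters after selfing.
6. If neither route can meet the target, raise whatever offspring are available and check their fertility for another round of increase.

He should begin crossing at the first truss, continue until the counts show that selfing is sufficient, and keep the paler lines until his packets are full.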